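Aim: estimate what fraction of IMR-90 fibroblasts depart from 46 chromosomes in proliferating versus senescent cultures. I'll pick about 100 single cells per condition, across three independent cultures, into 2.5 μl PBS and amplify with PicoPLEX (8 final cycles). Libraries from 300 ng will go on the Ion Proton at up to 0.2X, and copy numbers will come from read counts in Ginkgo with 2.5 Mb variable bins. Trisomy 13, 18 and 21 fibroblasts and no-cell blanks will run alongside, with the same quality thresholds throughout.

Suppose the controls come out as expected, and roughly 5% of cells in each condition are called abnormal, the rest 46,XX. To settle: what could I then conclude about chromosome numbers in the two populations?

Read counting measures each chromosome's share of a cell's DNA. Amplification and a fixed library input erase the absolute amount, so a balanced 92,XXXX cell gives the same flat profile as 46,XX and is called diploid. One extra chromosome in a tetraploid raises its signal by only 25%, against 50% in a trisomy, and may be lost in noise or rounding. The trisomic controls test neither case.

Could there be enough such cells to matter? Yes, because senescent fibroblast cultures often accumulate tetraploid cells through failed or skipped mitosis. The undercount would fall mainly on that group and could easily exceed the 5% detected.

I could conclude only that roughly 5% of cells in each condition have detectable chromosome imbalances, with about five cells behind each estimate. I could not conclude that 95% have 46 chromosomes, or that the populations are alike. For that I need interphase FISH with several centromere probes on the same cultures, supported by DNA content measurements, which alone would confuse G2 diploids with G1 tetraploids.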